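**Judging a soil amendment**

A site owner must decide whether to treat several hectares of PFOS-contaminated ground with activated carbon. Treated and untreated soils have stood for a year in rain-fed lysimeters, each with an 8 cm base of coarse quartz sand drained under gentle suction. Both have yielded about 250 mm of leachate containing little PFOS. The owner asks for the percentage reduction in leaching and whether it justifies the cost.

A ratio of leachate masses is meaningful only if the bases transmit what the soils release. Unsaturated sand holds PFOS at its air-water interfaces, sometimes as strongly as soil does. It can make both leachates look clean and conceal a real benefit of treatment. Assess the base first.

1. Obtain its working water content θ from the retention curve, flow rate and applied suction.
2. Compute the interfacial area per volume as A = (ρg/γ)∫h dθ, with limits from θ to saturation. Here h is suction head, ρ is water density, g is gravity and γ is surface tension. Coarse sand at 19% saturation has an area near 43 cm⁻¹.
3. Compute the breakthrough drainage depth as D = L(θ + KA), for thickness L. Take the interfacial partition coefficient K as 0.15 cm for PFOS below about 1 mg/L. Repeat with 0.03 and 0.6 cm, since these figures have limited support and may be wrong severalfold.
4. Set D against the drainage collected. It should be small, perhaps under a tenth.

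The central values give about 65 mm per centimetre, or 520 mm for this base. That is two years of drainage, so much of the released PFOS may still be inside the apparatus.

Extract each base separately, keeping its pore water with it, and draw up a mass balance for soil, base and leachate. Take release as the mass in the base plus the mass in the leachate. The percentage reduction is then 100 × (1 − treated release/untreated release).

In new units, omit the sand and support the soil on fine stainless mesh over a perforated plate, an arrangement that follows from the mechanism but remains unproven. Where a bed is essential, use minimal coarse gravel, or model its retention and run longer. Avoid saturated packing, which can produce a misleading early pulse. Verify the assembly with PFOS and a conservative tracer under realistic unsaturated flow, because a high-volume rinse can give falsely reassuring recovery.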